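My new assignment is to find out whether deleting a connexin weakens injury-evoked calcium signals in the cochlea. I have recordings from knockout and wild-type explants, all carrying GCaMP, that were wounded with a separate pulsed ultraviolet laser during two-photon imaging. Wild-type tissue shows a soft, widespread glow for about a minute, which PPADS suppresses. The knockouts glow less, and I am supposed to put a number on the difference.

I first need to know how much of this light requires GCaMP. Damaged cochlear epithelium can glow without it, for just as long and with PPADS sensitivity too, and the deletion might alter that glow instead of calcium. Evidence across instruments is lacking, so I will check ours.

I will wound several GCaMP-negative animals' explants from each genotype using identical settings, with and without PPADS, and subtract each pre-wound baseline. I will claim weaker calcium signalling only if responses follow expressing cells and the genotype difference clearly exceeds the one without indicator.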